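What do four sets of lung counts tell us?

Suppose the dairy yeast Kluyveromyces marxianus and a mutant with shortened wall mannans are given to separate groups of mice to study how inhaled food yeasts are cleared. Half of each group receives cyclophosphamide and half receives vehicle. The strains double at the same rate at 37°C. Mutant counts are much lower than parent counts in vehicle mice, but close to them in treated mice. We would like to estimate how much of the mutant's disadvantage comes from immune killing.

A colony count reflects growth minus loss. In a simple model, ln N = ln N0 + (g − k)t, where N0 is the inoculum, t is elapsed time, g is growth rate averaged over the temperatures experienced, and k is the average removal rate.

Define the deficit D as mean log10 parent burden minus mean log10 mutant burden. With equal inocula, and p and m marking the strains:

D = [(gp − gm) + (km − kp)]t / 2.303.

The usual argument sets the growth difference to zero because the strains match at 37°C. However, mice cycle from about 36.5°C by day to nearly 38°C at night, and that last degree can stop a wall mutant. Cyclophosphamide can lower core temperature by about 1°C, so it may shrink the growth difference as well as the removal difference. Either reduces D, and even a significant strain-by-treatment interaction cannot say which changed. We must examine the terms separately.

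1. Measure growth of parent, mutant and complemented strains at 36, 37, 38 and 39°C and their routine culture temperature. Include both liquid curves and agar dilution spots.
2. Check medium-filled central and outer wells with a calibrated probe, aiming for ±0.2°C, because a one-degree error could erase the effect.
3. Compute R = gm/gp at each temperature in at least three independent runs. This allows for the parent slowing too. Resolve any fall in half-degree steps and check that complementation corrects it.
4. Record core temperatures in both treatment groups, in light and darkness, before and throughout the experiment. Lower R at vehicle temperatures signals confounding. Constant relative growth and viability make cooling unlikely to matter.
5. Calculate D for each treatment.
6. Change immunity while holding temperature fixed. Either warm treated mice to control core temperatures, or use a targeted depletion verified to work without altering temperature. A deficit that returns with warming supports a thermal cause. Rescue at matched temperatures supports immunity or another drug effect.

Both terms may contribute. Thermal rescue has been inferred from sparse evidence without a warming control, so step 6 is the test for your system.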